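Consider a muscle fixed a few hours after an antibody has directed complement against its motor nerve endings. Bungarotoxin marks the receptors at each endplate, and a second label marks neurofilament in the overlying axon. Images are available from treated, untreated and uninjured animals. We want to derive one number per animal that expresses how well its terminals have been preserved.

Each terminal has one of three fates. Its neurofilament stays continuous, breaks into pieces that remain in place, or disappears. Call these fractions N, F and A, so that N + F + A = 1. Preservation is N.

The staining antibody can bind pieces as well as whole filaments. Counting positive endplates therefore estimates N + F, which is too high by F. Background-subtracted intensity, relative to uninjured tissue, estimates N + rF, where r is the relative brightness of a fragmented terminal.

Suppose treatment moves a fraction d of terminals from fragmented to continuous. The positive count does not change, and intensity rises by only d(1 − r), which approaches zero for bright fragments. Yet N rises by the full d.

We must therefore estimate N from shape. Pick at least 100 endplates per animal by bungarotoxin, assign their fates blind while tracing breaks through the stack, and compute 100 × continuous / (continuous + fragmented + absent).

Signal suffices when F is negligible. The conditions for that are poorly established, so examine injured and uninjured pilot tissue first.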